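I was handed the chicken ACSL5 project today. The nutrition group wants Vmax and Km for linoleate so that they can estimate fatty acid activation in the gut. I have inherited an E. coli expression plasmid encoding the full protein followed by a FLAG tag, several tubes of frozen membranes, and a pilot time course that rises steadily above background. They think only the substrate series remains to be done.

I need to settle the construct first. That FLAG tag extends the C-terminal domain, which has to close for catalysis. With human ACSL6, a short tag at that end can mean roughly a tenth of the activity per enzyme of an N-terminally tagged form. My pilot cannot exclude this, because a slowed enzyme still gives a straight line. Matching a paper that tagged the same end would not help either.

I will build full-length ACSL5 with an N-terminal hexahistidine tag and short linker, stopping right after its last native residue. I will grow that, the inherited construct, an untagged version and empty vector separately. One anti-ACSL5 antibody will serve for quantification, counting monomers and dimers. With conversion under 20%, I will subtract the empty-vector rate, divide by ACSL5 amount and fit each curve.

Not every lab finds the same effect, and my tag and enzyme are different, so I have to measure the penalty instead of assuming a factor of ten. If tagging changes the parameters, the nutrition group gets the untagged ones.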